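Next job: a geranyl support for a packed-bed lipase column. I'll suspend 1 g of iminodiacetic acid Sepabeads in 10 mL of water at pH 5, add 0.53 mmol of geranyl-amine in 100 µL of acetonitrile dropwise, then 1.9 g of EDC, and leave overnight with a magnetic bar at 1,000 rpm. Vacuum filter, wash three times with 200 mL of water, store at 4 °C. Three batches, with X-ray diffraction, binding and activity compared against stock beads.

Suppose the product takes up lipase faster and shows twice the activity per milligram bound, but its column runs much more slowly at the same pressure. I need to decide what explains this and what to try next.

Geranyl groups could plausibly speed lipase adsorption and hold the enzyme in its open, more active form. But your product also differs from stock by a night under a magnetic bar at 1,000 rpm. A bar running against the bottom of a vessel acts as a mill, and rigid, porous polymer beads in only 10 mL will pass under it repeatedly. Substantial breakage is likely, and vacuum filtration will retain most of the fragments.

That alone could give all three observations. Smaller particles take up enzyme faster and shorten the path for substrate, raising activity per milligram if the stock beads are diffusion-limited. They also resist flow. Halving the diameter roughly quarters flow at a given pressure and can as much as double diffusion-limited activity, and fines lodged between beads slow the column further. X-ray diffraction won't reveal this, because it does not measure bead size, and all three batches would be ground alike.

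Could the chemistry itself slow the column, through swelling or hydrophobic clumping? It would have to change the spaces between beads considerably. These beads are highly cross-linked and swell little, and a small ligand mostly lines their internal pores, so that is much less likely.

My reading is that the stirrer has ground the support, so you can't yet credit the doubled activity to geranyl groups. First compare product and stock under a microscope, looking for shards and fines. Then repeat the coupling with end-over-end rotation or gentle shaking, alongside beads mixed the same way without amine or EDC, and include a reagent-free sample given the original bar treatment. If that last sample reproduces the faster uptake, higher activity and poor flow, grinding explains them. Gentle mixing should restore flow, and any advantage remaining at matched bead size and enzyme loading can be attributed to the modification.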